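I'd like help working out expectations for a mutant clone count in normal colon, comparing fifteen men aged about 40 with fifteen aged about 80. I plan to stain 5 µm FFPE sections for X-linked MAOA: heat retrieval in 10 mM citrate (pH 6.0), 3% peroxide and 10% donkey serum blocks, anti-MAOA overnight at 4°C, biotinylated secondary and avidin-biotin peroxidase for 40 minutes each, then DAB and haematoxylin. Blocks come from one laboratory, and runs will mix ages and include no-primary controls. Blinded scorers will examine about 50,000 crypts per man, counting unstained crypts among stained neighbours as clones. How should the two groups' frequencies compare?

We can begin with how a negative crypt arises. Men have one copy of MAOA, so a single inactivating mutation can remove the protein from a stem cell. If that lineage takes over its crypt, the loss persists. With a roughly steady mutation rate and little selection, these crypts accumulate about linearly with age.

Could we be counting places where the antibody simply failed? False negatives would only need to be about as common as these rare clones to flatten the age ratio appreciably. But poor fixation, retrieval or reagent coverage generally gives gradients and patches that ignore crypt boundaries. We are requiring a blank crypt among stained neighbours that received the same treatment, which is hard to mimic technically. Mixing ages within runs protects the comparison further. A mutation that removes only the epitope would still mark a real clone.

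We should also consider crypt fission, which turns some older clones into small patches. It is slow in adult colon, so its effect should be modest, and counting each contiguous patch once deals with it.

We should therefore expect the 80-year-olds to have about twice the clone frequency of the 40-year-olds. The delay while a mutant takes over its crypt pushes this slightly upwards: with a rough lag of five years, we get 75 divided by 35, or about 2.1. Individual counts may overlap, but with 750,000 crypts per group, even an illustrative frequency of one per 10,000 at age 40 gives about 75 clones against 160, a clear difference.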